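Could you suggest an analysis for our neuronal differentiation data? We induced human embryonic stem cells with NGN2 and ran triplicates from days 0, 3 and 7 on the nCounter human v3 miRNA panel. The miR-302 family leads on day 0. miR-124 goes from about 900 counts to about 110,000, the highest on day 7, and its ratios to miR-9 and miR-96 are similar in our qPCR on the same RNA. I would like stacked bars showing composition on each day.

Shares from a counting panel are meaningful only if the abundant species make it into the total. That can fail in induced neurons on the human v1 kit, which can leave miR-124 at background even when qPCR finds it plentiful, inflating every other share. In your data, miR-124 rises as expected, ends in first place and agrees with qPCR. Your panel is tracking it, so analyze the counts in the ordinary way.

1. Review each lane's imaging, binding density and positive-control linearity. Deal with any flagged lane first, so that a technical fault does not look like a change during differentiation.

2. Set a background threshold from the negative controls, for example their mean plus two standard deviations. Keep miRNAs that clear it consistently on at least one day, so that stage-specific species stay in.

3. Normalize to the positive controls to adjust for technical differences between lanes. This scales a whole lane equally and leaves its internal proportions unchanged.

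4. Within each replicate, calculate share = miRNA counts ÷ summed counts of all retained miRNAs. Leave control and housekeeping mRNA probes out of that sum. Use the measured miR-124 counts just as you use the others.

5. Average the three replicates' shares for each day, rank them and tabulate their spread, since stacked bars hide variability.

6. Plot the leading miRNAs in consistent colours and pool the remainder as "other". Label the axis as the percentage of detected miRNA counts, because probes differ somewhat in efficiency.

7. Present your existing qPCR alongside the bars as supporting data. None of it needs to be substituted into the count table.

When you describe the figure, remember that shares sum to one. As miR-124 expands, another miRNA's slice can shrink without its amount per cell falling, so word those trends as changes in composition.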